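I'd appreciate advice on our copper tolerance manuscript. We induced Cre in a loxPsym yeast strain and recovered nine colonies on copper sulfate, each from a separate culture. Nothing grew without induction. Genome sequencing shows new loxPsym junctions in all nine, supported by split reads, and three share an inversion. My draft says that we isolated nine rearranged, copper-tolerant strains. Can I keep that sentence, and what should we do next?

Yes, keep it. Such a claim goes wrong when it rests only on an empty uninduced plate, because cells that escaped recombination can make up much of what survives from an induced culture. You have direct sequence evidence for every isolate, so nothing is being inferred from the control. Repeating the selection with a Cre reporter would add nothing to that sentence.

Move on to the usual tests of causation, starting with the shared inversion, since it arose in separate cultures. Cross a carrier to wild type and score the spores on copper. Use PCR tags that tell synthetic from native DNA, along with a junction PCR, to see whether that region travels with tolerance. Then make the inversion in the parent and compare growth on the same batch of copper medium.

Measure transcripts at both breakpoints as well, because a gene can lose expression when it is parted from its 3′ untranslated region. Map the other six strains by the same crosses, and credit a rearrangement with tolerance once rebuilding it reproduces the trait.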